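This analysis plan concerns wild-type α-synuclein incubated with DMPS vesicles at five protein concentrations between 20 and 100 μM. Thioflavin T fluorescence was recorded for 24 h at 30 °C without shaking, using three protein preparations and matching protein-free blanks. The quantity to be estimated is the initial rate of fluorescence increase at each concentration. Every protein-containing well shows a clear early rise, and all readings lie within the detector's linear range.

We first considered whether 24 h is sufficient. Run length becomes a problem when variants are ranked by their eventual signal on DMPS, because slow ones can stall for 200–300 h and later far surpass wild type. Such questions require 400–600 h and parallel structural measurements. Our endpoint is the initial rate, and the relevant rise has been captured in every well. Nothing that happens afterward can alter it, so the existing recordings will be analyzed in the standard way.

1. We will subtract the matching blank from each trace.

2. We will fit a straight line to the early linear portion, applying the same window selection rule throughout and checking residuals for curvature.

3. We will average replicate slopes within each preparation, then report the mean and standard deviation across preparations.

4. We will plot these rates against protein concentration, showing each preparation separately.

Rates will be expressed in fluorescence units per hour, and conclusions will concern early kinetics. No additional incubation is required.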